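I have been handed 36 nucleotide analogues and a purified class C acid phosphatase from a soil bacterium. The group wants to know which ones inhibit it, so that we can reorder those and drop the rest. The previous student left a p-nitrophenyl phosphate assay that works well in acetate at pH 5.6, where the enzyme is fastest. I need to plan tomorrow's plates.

A quick screen at pH 5.6 could label real inhibitors as useless. A ligand can stimulate an acid phosphatase at its optimum yet inhibit it at pH 8. Evidence for such reversals is thin, so I will check directly by testing all 36 at 100 µM in both acetate and pH 8 Tris, incubating longer where turnover is slow. After quenching with NaOH and subtracting blanks, I will divide each rate by the vehicle rate at its own pH, without averaging the two ratios. Reproducible inhibition at either pH earns a reorder.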